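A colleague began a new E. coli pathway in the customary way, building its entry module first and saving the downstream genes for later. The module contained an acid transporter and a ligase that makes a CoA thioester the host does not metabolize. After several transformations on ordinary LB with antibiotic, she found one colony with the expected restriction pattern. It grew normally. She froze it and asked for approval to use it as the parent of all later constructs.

Approval should wait, because a rare survivor may carry an inactivating mutation that a digest cannot reveal. An intact module can be harmful even on plain LB. Basal expression, acting on trace acids from yeast extract, may lock scarce CoA into a product with no exit. Breaking either gene would remove that burden.

She should sequence the insert and assay thioester formation. She should also measure growth at several substrate concentrations, with and without inducer, against a strain lacking the transporter. Indistinguishable curves would leave uptake unconfirmed.

The most useful change is to stop postponing the downstream genes. She should rebuild from verified parts, including on the same plasmid an enzyme that frees CoA or forms a labile thioester using host cosubstrates. It must be present by the time transporter and ligase meet. Modest activity may offset the trace input, making the longer plasmid easier to recover.

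This behavior is known only qualitatively, for benzoate, and its cause is inferred. Better recovery of her original module on defined medium would support the same explanation here.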